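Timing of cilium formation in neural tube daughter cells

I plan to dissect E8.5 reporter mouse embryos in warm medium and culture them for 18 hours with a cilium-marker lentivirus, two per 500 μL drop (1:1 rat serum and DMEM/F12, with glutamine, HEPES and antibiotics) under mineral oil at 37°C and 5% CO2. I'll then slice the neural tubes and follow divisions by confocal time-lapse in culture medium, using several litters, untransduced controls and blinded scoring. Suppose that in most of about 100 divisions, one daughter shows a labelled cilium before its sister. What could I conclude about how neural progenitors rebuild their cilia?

Progenitors dismantle their cilia before mitosis, and each daughter then builds one again. Following sisters is a strong way to compare timing, because they are born together, share their surroundings and divide the same pool of marker protein.

Could culture have made the tissue abnormal enough to create the difference? E8.5 embryos generally continue developing for this long in medium rich in rat serum, although static drops may slow growth somewhat. A general slowing would affect both sisters. It might stretch the delay in minutes, but it gives no obvious reason for one sister to lead in otherwise healthy, dividing tissue. Culture is therefore an unlikely explanation for the pattern, and using several litters guards against one poor preparation.

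The measurement is the time at which a labelled cilium becomes visible, so a lead counts when it is clearly resolved by your frame interval and both apical surfaces are within the stack. Report the distribution of these delays alongside the proportion of divisions.

You could conclude that sister neural progenitors in this preparation usually regain their cilia asynchronously, with one displaying a marker-positive cilium before the other. That fits the idea that the daughter inheriting the older mother centriole, perhaps with a remnant of ciliary membrane, has a head start. Establishing that mechanism, or an effect on Sonic hedgehog signalling or cell fate, would be a separate experiment, but the difference in timing would stand.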